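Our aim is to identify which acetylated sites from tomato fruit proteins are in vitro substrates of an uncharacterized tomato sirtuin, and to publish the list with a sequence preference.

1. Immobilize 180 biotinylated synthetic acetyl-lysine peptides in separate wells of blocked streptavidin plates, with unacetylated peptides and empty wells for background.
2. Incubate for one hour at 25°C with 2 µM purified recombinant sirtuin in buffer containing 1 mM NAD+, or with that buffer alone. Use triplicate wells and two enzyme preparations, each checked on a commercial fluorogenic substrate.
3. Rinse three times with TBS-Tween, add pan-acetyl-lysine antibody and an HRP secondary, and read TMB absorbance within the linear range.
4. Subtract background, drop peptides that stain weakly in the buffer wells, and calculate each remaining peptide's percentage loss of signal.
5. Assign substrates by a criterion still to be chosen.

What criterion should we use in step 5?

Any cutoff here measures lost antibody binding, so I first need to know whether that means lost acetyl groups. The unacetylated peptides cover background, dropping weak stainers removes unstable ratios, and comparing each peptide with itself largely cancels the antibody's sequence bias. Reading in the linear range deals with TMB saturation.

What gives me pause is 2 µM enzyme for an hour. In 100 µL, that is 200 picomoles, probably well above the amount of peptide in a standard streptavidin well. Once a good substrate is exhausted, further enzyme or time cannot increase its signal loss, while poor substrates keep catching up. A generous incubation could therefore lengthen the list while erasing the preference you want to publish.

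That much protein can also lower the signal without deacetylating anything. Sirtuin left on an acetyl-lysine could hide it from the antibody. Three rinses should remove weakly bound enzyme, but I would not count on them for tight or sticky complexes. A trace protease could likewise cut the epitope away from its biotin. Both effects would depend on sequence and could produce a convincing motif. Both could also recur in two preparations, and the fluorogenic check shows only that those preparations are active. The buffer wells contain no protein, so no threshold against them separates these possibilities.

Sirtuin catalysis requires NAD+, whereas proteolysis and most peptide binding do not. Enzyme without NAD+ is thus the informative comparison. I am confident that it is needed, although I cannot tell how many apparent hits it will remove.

Could a peptide pass that comparison and still keep its acetyl group? It could if NAD+ tightened the enzyme's hold on it, since masking would then depend on the cofactor too. The plate would show the same loss either way, so the list needs some direct evidence of product.

I would add wells containing enzyme without NAD+ for every peptide and calculate loss against those. Call a peptide a candidate if it loses at least 25% with both preparations and passes a 5% false discovery rate, though the exact percentage is a judgment. Then incubate soluble versions of the top hits and a peptide that scored negative, and look by mass spectrometry for the 42 dalton loss, sampling at two, ten and sixty minutes so that exhausted substrates do not hide differences in rate. If the hits yield product and the negative does not, publish those as confirmed substrates and the remainder as candidates, with the sequence preference drawn from the peptides whose loss required NAD+.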